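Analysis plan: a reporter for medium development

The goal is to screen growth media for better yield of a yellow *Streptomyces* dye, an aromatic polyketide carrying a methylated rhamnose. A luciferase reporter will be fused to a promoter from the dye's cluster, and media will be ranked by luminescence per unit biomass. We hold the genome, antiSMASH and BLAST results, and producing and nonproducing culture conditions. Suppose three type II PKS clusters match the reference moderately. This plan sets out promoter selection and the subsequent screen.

The screen depends above all on assigning the dye correctly, because a promoter from the wrong cluster would rank media for another pathway. Similarity cannot settle that assignment. Among moderately matching *Streptomyces* type II PKS clusters, the producer can be outscored at every core gene by a competitor that is also alone in having a structural relative's cluster among its top hits. Reports from different laboratories disagree, so we will verify the source in this strain before building the reporter.

1. All three clusters will remain candidates. Each will be inspected for a complete minimal PKS, comprising ketosynthase, chain length factor and acyl carrier protein.

2. As a first attempt at choosing among them, we will search the entire genome by tblastn with characterized rhamnosyltransferases, rhamnose O-methyltransferases and rhamnose biosynthetic enzymes, and map the best hits.

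3. If the distinctive sugar genes group with only one minimal PKS, our initial hypothesis will be that this cluster makes the complete dye. A higher score elsewhere will not be grounds for dividing backbone and decoration between clusters. Since the reliability of decoration genes as predictors is not established, this step sets only the order of testing.

4. Each ketosynthase transcript will be measured by RT-qPCR in matched producing and nonproducing cultures, with dye quantified from the same flasks. A cluster whose transcript alone increases with dye will be treated as the likely source.

5. For confirmation, we will inactivate that cluster's chain length factor and compare parent, mutant and complemented mutant under producing conditions. We will look for disappearance and recovery of the dye. If dye persists in the mutant, we will move to the next candidate.

6. The reporter will then be built, media will be ranked by normalized luminescence, and dye yield will be measured directly in the leading media.

The promoter used will be the one driving the minimal PKS that these tests support, regardless of its place in the BLAST table.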